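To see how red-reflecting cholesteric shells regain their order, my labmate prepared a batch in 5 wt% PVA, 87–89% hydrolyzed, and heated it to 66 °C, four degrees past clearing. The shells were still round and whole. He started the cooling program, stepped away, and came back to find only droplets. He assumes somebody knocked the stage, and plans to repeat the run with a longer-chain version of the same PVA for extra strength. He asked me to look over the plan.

The likely culprit is the degree of hydrolysis. Shells with this PVA can tolerate clearing yet collapse seconds after cholesteric order returns, and longer chains do not save them. He should use 5 wt% of a 98–99+% grade in both aqueous phases, dissolved at 90–95 °C. That also removes most or all of the anchoring switch near clearing, and survivors will return with disordered fans. Since this advice rests on qualitative evidence from one mixture family, he should first film a small sample through cooling, counting shells before and afterward.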